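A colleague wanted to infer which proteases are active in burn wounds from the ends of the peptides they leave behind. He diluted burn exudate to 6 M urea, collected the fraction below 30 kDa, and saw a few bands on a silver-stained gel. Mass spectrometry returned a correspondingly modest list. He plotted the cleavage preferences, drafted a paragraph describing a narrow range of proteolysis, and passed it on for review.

The peptides in a filtrate depend on the extraction buffer as well as on the wound. Urea alone leaves many unrecovered, and their cleavage sites vanish from the analysis with them. The agreement between his gel and his list offers no reassurance, since both came from the same filtrate. The claim of narrow proteolysis is therefore premature.

He should divide one remaining exudate into three and prepare it in 6 M urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid. Each mixture needs 30 minutes at room temperature before a 30-minute spin at 14,000 g through a rinsed 30 kDa regenerated cellulose filter. If either additive produces more bands, the original preparation understated the variety present.

He should then select the buffer by unique peptide count, reprocess the exudates, and rebuild the plots from undigested runs searched with nonspecific cleavage. How much the picture will change in burn exudate is uncertain until he checks. His present figure describes only the peptides that urea recovered.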